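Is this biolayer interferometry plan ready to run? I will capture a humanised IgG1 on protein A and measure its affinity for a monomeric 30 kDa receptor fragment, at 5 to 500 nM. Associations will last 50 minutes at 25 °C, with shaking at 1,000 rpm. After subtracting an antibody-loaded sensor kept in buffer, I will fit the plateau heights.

Most reviewers would ask about avidity, but a monomeric fragment in solution should not bridge the antibody's arms.

My concern is that you assume things stay equally well attached in sample and control. Whenever one condition dislodges the object being watched, detachment gets counted as the effect under study. Membrane bulges on antibiotic-treated bacteria, for instance, can break away under flow and persist, probably explaining part of their longer survival compared with still controls.

Your reference is like that still control, because it never meets antigen. Extra loss from the sample sensors would go uncorrected, and you would fit depressed plateaus as equilibria.

Some antibodies do leave protein A faster when antigen is bound. Losing a tenth of a 5 nm load cancels half of a 1 nm binding signal, so add a pilot. Load sensors equally and record for up to two hours in 500 nM fragment, unrelated protein and buffer, also testing the fragment on an unrelated antibody. A raw trace that falls faster than the reference only with the matching pair indicates release, even if it stays above the reference. In that event, switch to covalent coupling on amine-reactive sensors. Even with a clean pilot, confirm that coupling gives matching curves before reporting an affinity.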